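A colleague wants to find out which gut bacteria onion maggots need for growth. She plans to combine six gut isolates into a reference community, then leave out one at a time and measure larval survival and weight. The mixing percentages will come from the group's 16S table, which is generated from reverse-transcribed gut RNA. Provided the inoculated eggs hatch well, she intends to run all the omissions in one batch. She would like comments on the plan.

Every omission will be read against the reference community, so its recipe is the first thing to change. She should take the percentages from 16S DNA. RNA is appealing because DNA also counts dead cells, but onion maggot gut strains mixed in roughly RNA-based proportions cut survival to about a quarter of normal, below that of germ-free larvae. The same strains support normal survival in roughly DNA-based proportions. With a harmful reference, her omissions would describe what worsens or relieves that harm, and would say little about what healthy larvae need.

Good hatching would give her no warning, because eggs hatch normally even under a harmful mixture. I would revise the work as follows.

1. Sequence DNA and RNA from the same few gut pools, using one lysis method. Labs get differing results from this comparison, so she should see it for her own colony.

2. Subsample to equal read depth, and compare both the leading and the rare taxa. For each profile, divide each isolate's share by the combined share of all six to obtain a recipe.

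3. If the recipes agree, take the DNA version forward. If they differ, test both at the same total dose.

4. Grow the isolates separately, bring each to a common density based on plate counts of the feeding substrate, and mix by volume. A working dose for this host is 1 mL per 100 sterilized eggs, with each strain at 10^7 CFU/mL in PBS before mixing.

5. Measure survival and weight beside natural-community and germ-free larvae. The germ-free group is essential, since survival below theirs shows that a mixture does harm and is not merely missing a benefit.

If no recipe matches the natural group on both measures, she should revise the ratios or strains and retest. Once one does, she should make it the reference and begin the omissions.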